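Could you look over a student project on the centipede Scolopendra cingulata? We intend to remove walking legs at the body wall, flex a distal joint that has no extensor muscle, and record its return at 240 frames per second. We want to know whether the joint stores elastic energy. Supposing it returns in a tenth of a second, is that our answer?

A quick yes could credit the joint with work done by fluid inside the leg. Detached legs snap straight in both Lithobius forficatus and a Spirostreptus millipede, but only the Lithobius joints do so in isolation. Your whole-leg films would fit either mechanism.

Have the student cut through the middle of the segment on each side of the joint. Hold the piece without pinching or plugging either opening, so that no pressure can build, and film the same flexion. Call the joint elastic if it still snaps back, and withhold that claim if it stays bent.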